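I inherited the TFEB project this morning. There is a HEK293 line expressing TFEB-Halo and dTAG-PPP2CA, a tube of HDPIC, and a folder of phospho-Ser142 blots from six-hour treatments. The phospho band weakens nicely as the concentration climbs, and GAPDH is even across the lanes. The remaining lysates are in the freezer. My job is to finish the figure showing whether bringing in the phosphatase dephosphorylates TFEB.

Before drawing anything, I need to know how much TFEB is left. Even GAPDH only tells me that the lanes were loaded equally. HDPIC is a chloroalkane, and such bridges can make TFEB-Halo dwindle with dose while its phosphorylation stays apparently unchanged. That would produce exactly these pictures.

So I will probe the frozen lysates for total TFEB. The full smear over GAPDH gives me abundance, and phospho over total gives me phosphorylation. A lambda phosphatase lane should mark the stripped protein, roughly 20 apparent kDa lower.

I also need companion lines with PPP2CA H118Q and with dTAG only. The mutant can express poorly, so I will adjust transduction until levels match. A real effect must depend on both HDPIC and catalysis. If all three lines fade, the compound is depleting my substrate.

Would fading without a shift rule out PPP2CA? No, because it can act rapidly on TFEB through the non-covalent bromoTAG-dTAG bridge BDPIC. I would retag, try 100 nM for two hours, and put that pairing through the same checks.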